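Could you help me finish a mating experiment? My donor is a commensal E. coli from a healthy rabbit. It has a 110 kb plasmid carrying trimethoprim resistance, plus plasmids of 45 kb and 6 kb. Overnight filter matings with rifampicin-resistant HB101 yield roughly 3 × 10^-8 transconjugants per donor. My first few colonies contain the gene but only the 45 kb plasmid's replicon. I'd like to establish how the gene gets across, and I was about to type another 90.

Divide those 90 among three recipients. When transfer is this rare, the recipient can determine which products you recover, so a route can look exclusive in HB101 however many colonies you type. Matching recA status or transfer frequencies won't guarantee matching products. The effect rests on one donor, and other labs report mixed results, so use this plan to check yours.

1. Grow four independent donor cultures. Mate each in parallel with rifampicin-resistant HB101, DH5α and a non-K-12 laboratory strain.

2. Test 30 colonies per recipient, drawn across matings, for the gene and all three replicons. Catching a class of proportion p with 95% probability takes ln(0.05)/ln(1−p) independent colonies, which is 29 for a 10% class within that recipient. Report each strain separately, and add a fourth if they disagree. Don't interpret the proportions as natural rates.

3. Compare representatives with the donor by plasmid sizing and restriction digests, or by long reads. If the 45 kb plasmid has grown slightly and acquired the gene, transposition is likely. Two replicons on one molecule indicate fusion. Your lone replicon doesn't establish self-transfer, since a helper could have stayed behind or been lost.

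4. Transform each kind of product into the same plasmid-free, rifampicin-sensitive host. Mate these into one common recipient and into the strain that originally yielded the product. This separates formation from conjugation. A steep rise, possibly a millionfold, suggests that a rare rearrangement held back an otherwise efficient transfer. No transfer suggests that a helper is needed. For a rough rearrangement frequency, divide your first-round frequency by the conjugative plasmid's own transfer frequency.

5. Test the original 110 kb plasmid alone, with the suspected helper, and with a transfer-defective version of that helper. Transfer only with the intact helper demonstrates dependence. Give a detection limit for every cross that yields nothing.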